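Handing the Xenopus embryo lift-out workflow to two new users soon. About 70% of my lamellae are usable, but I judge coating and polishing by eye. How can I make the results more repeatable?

Replace your judgement with a fixed recipe and pictured endpoints, since 70% is already a respectable yield.

For coating, fix the stage position, needle distance, reservoir temperature, purge and exposure time. Measure the coat on three good runs and make that thickness your target, rechecking monthly.

For polishing, tie current to remaining thickness. Start from your own settings, or try 1 nA down to 1.5 µm, 300 pA to 800 nm, 100 pA to 400 nm and 30 to 50 pA to finish. Save these as templates, with unfinished, finished and overpolished examples at identical SEM settings.

Have each user mill five lamellae beside you, then ten alone, logging failures and TEM thickness. Whenever you intervene, write down why, because that's a missing protocol step.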